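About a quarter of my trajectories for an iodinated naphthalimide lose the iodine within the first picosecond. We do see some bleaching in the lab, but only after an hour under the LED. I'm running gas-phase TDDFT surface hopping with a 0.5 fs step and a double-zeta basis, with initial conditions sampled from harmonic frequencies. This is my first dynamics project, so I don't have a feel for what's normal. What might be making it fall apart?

My best bet is that your calculation makes a dissociative C–I σ* state too easy to reach. Aryl iodides do break this way, but 25% is suspicious for a fairly photostable dye. I'd consider these causes, in order:

- The functional or basis may underestimate the barrier. With iodine directly on the ring, functionals with little exact exchange, such as B3LYP, can put the σ* and iodine lone-pair nπ* states too low even when the absorption band looks right. Compare with a range-separated hybrid or one with about 50% exact exchange and def2-TZVP, using the Tamm-Dancoff approximation and iodine's matching core potential. Request enough roots to find both kinds of state, and match them by orbital character.
- The trajectories may start too hot. Restrict excitation to the band your LED pumps. Harmonic sampling also distorts floppy torsions, so exclude modes below about 100 cm⁻¹. Zero-point energy can leak into C–I, which a small batch with classical 300 K sampling would test.
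- Solvent is missing. It cools the molecule and cages the radicals so they recombine, meaning some cleavage is compatible with slow bleaching. Capturing that requires explicit solvent.

First, compare broken and intact trajectories by starting state, initial C–I length and total energy conservation. Energy jumps before stretching suggest convergence trouble, since 0.5 fs is normally fine. Then scan C–I from 2.0 to 3.0 Å at both levels, including triplets. If the barriers disagree substantially, check against ADC(2) near equilibrium or CASPT2 further out.

TDDFT becomes unreliable as the bond breaks, so stop those trajectories at a fixed distance and report them separately. Discarding them would bias your yields.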